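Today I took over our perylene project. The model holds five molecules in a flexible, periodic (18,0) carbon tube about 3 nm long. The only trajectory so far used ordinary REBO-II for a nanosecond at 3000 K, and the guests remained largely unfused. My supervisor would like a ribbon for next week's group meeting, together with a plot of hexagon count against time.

A rushed answer would present a rising hexagon count as ribbon growth when the carbon was really rolling into a second tube. I would invite exactly that by making C–H bonds as weak as possible. Hydrogen obstructs fusion, but some must survive along the edges to hold the sheet open, and taking 1 eV or more off the bond is probably excessive.

My starting point is a cut of about 0.7 eV, leaving 3.8 eV. I get it by increasing the exponent of the attractive C–H term from 1.4344 to 1.54 Å⁻¹, with the other parameters untouched and all hydrogen free to rebind.

The working interval may be just 0.01–0.02 wide, so I'll queue 1.50 through 1.57 at 0.01 spacing. Beside each minimized product's hexagon count, I'll list its mean distance from a fitted plane, ideally 0.6–0.8 Å, and its attached hydrogen, ideally a little over one per four guest carbons. Then I'll look at the structures myself. Packing effects are untested, so I'll repack and repeat the best setting. My slide will explain that the time axis says nothing reliable about real reaction rates.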